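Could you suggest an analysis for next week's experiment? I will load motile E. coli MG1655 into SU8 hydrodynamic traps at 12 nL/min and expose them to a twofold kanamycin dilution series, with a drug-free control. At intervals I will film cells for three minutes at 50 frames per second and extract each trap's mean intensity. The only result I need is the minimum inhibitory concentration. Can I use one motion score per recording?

The usual approach reduces each recording to one score, and its flaw is that trapped cells switch between strong and weak motion, so a good swimmer can score low by being filmed at a quiet time. That matters when someone wants to name a slow subpopulation. You want only an inhibitory concentration, which requires no cell to be classified, and whole-recording scores agree with growth assays for this purpose.

For each cell, keep the occupied stretch, leaving out entry and exit. Divide the standard deviation of its intensity by that of an empty trap. Measure dead cells under the same flow as a reference, expecting scores around 2. Retain the low scorers, because living cells overlap that reference.

Average the scores at each concentration and time, and plot them beside the drug-free control, repeating with independent cultures. Take the lowest concentration at which the population's motion falls toward the dead-cell level and stays there as your estimate. Go ahead with one score per recording.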